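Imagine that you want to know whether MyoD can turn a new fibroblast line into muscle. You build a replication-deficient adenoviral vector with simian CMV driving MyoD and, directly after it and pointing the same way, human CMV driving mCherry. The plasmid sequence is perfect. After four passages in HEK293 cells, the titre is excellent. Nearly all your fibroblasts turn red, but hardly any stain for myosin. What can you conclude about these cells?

Calling them resistant to MyoD would blame the cells for ignoring a gene that most may never have received. Those two promoters can recombine while the vector grows, removing everything between them.

You may object that they are only about 61% identical. But short conserved stretches are probably enough, and any growth advantage enriches the shorter genome. Three passages can leave almost no upstream gene. Meanwhile, the plasmid stays intact, and the deleted virus grows and makes cells red. Until you test, assume that complete genomes may be a small minority.

First, draw the expected product, with one hybrid promoter followed by mCherry. Choose digests that distinguish it from your design, including one that releases MyoD on its own fragment.

Second, extract DNA from purified virus at the passage you used, and cut it alongside the parental plasmid. Look for new bands and a MyoD band that is weak relative to the backbone.

Third, count MyoD and backbone copies by quantitative or digital PCR. The retained fraction is MyoD/backbone in virus divided by MyoD/backbone in plasmid. Treat that as a ceiling on the intact fraction, since a genome can keep your amplicon and be damaged elsewhere.

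Fourth, if much is missing, rebuild. This is the decision that matters most: pair CMV with an unrelated promoter such as EF1α, use different polyadenylation signals, and accept some cost in expression. If both genes need CMV, you can mix two single-cassette vectors and titrate their ratio, provided that not every cell needs both. That also avoids the theoretical integration concern about human-derived promoters in clinical work.

Finally, check the rebuilt stock too. The evidence here is limited and qualitative, so it gives us no general deletion rate or safe identity threshold. Nor does it tell us how inverted cassettes, separate insertion sites, 2A or IRES designs behave.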